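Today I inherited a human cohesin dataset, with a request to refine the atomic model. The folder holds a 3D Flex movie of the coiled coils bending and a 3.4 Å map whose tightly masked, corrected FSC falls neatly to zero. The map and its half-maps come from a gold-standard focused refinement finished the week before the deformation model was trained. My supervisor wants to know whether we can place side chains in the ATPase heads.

Blurring this map because the folder mentions 3D Flex would throw away real detail. The worry arises when both half-maps are reconstructed through one learned deformation model, which can give them common noise that a tight mask hides. These halves were refined independently before that model existed, so it cannot have affected them. I'll read the corrected FSC as usual, check local resolution in the heads, and build side chains wherever the density supports them. Then I'll refine against this map and validate with the model-map FSC.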